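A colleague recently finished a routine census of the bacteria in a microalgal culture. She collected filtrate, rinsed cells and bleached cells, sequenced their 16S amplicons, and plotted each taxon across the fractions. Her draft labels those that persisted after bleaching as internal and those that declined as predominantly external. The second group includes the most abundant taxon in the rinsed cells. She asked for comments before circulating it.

Reads from rinsed cells come from both attached and internal bacteria. Reads from bleached cells come from whatever DNA remains amplifiable after treatment. A taxon can lose ground between them because it lives on the surface, because it replicates inside but has an abundant extracellular stage, or possibly because bleach damages DNA within the host. Even a fall from roughly a third of reads to a few percent is compatible with an endosymbiont.

The essential revision is to replace "predominantly external" with "closely associated, location unresolved." She should base association on the comparison of rinsed cells with filtrate, quote the rinsed and bleached percentages, and state all three explanations. Taxa that persist should be called nominally intracellular.

She should not swing to claiming that the depleted taxon is internal. Surface bacteria decline too, and support for this exception is narrow. Assigning a location requires taxon-specific fluorescence in situ hybridization, an antisense control, and orthogonal confocal views of many cells, ideally confirmed by transmission electron microscopy.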